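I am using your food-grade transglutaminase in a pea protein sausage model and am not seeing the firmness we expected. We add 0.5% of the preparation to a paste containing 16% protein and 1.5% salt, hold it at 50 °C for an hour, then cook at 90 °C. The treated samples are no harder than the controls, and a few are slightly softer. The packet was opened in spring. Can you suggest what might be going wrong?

The likeliest cause is that the enzyme has lost activity since the packet was opened, as it deteriorates with air, moisture and warmth. Your conditions are reasonable, and 0.5% of a typical 100 U/g preparation gives about 3 U per gram of protein, which should normally show an effect. The slight softening may simply be scatter or dilution by the carrier.

The quickest check is to compare the old packet with a fresh one in 10% sodium caseinate near pH 7. Add 1% preparation, include a tube without enzyme, and hold at 40 °C for two to three hours. Active enzyme should thicken or gel it markedly. If only the fresh packet works, replace the old one, and freeze future opened stock in airtight portions.

If both work, the next suspect is the pea protein. Many commercial isolates are heavily aggregated, leaving little accessible to the enzyme. Hydrate it for at least an hour before adding salt, check that the pH is between 6.5 and 7.5, and try a more soluble isolate if you can. Disperse the enzyme in a little cool water, add it last and fill the casings promptly, because mixing after incubation breaks the new network.

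The hold could also be responsible. At 50 °C the enzyme works quickly but gradually inactivates, particularly if the bath overshoots. Check the core temperature and compare 40 °C for two hours, or overnight at 4 °C.

For your next batch, I would use fresh enzyme at 0, 0.25, 0.5 and 1%, giving all samples the same hold and cook. This will also reveal excessive crosslinking, which can weaken gels. Compress them to fracture, since a gentle compression can miss gains in strength.

If there is still no response, run reducing SDS-PAGE on the incubated pastes. Fading bands with material stuck at the top mean crosslinking is occurring, and raising the protein content or changing isolate will help more than extra enzyme.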